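Does your internal control stay still while you experiment? Consider a mouse ear given repeated ultraviolet light on one face. The shaded face seems a perfect comparison, but its deep pigment declines, for unknown reasons, as the exposed face darkens. Dividing one by the other inflates the gain. Each face needs comparing with unexposed animals.

Any reference within a treatment's reach can distort a result. It exaggerates a change by moving the opposite way, and masks one by following along.

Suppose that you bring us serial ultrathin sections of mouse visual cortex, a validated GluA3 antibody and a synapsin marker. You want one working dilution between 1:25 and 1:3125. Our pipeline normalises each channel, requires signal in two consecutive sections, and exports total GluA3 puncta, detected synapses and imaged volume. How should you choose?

It is natural to divide synapses by total puncta, but that total is within dilution's reach, as the shaded skin is within the treatment's. In this case the reference follows along. Synaptic and other puncta fade together, so an overdiluted stain can appear as good as a strong one. You don't need an untreated group, however, because tissue volume supplies a reference that dilution cannot alter.

Choose by detected synapses per cubic micrometre. The few available series indicate that this density falls two- to eightfold across your range, while the synaptic fraction stays nearly constant. Start with a probability cutoff of 0.9, check it visually, and hold it fixed. Pick a dilution that retains density, probably 1:25 to 1:125. If you are also comparing GluA3 antibodies, rank those mainly by fraction.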